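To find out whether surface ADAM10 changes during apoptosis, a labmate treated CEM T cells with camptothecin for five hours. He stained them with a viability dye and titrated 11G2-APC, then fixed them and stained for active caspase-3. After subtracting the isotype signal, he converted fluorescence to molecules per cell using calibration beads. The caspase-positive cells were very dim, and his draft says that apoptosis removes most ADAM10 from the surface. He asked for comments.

The detail that matters is the clone, 11G2, used on cells that expose phosphatidylserine. It recognizes the disintegrin domain, which that lipid probably draws too close to the membrane for antibody access. Apoptotic T cells can look nearly negative even as ADAM10-dependent shedding climbs. Titration, isotypes and beads cannot recover an obstructed epitope, so the draft's conclusion does not follow.

The essential addition is an independent measure of abundance. He should sort intact annexin V-positive and annexin V-negative cells and confirm caspase status in aliquots. He should then label equal numbers with membrane-impermeant biotin on ice, quench, lyse, capture with streptavidin and run a denaturing immunoblot for mature ADAM10, including no-biotin and cytosolic-protein controls.

He can then repeat the cytometry as follows.

1. Choose another extracellular epitope or an extracellular tag. Validate detection against biotinylation and knockout cells, because it too could be masked.
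2. Stain cold, unfixed cells with fixable viability dye and that reagent, with 11G2 in parallel. Add annexin V in calcium-containing buffer, leaving it out of one tube to check interference.
3. Fix, permeabilize and stain active caspase-3.
4. Among dye-excluding cells, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent.

A much lower R for 11G2 supports masking, while comparable decreases support real loss.

Three checks address the alternatives. Adding 10 µM marimastat or GM6001 from 40 minutes before camptothecin onward tests cleavage, with preserved staining suggesting that ADAM10 is shed. Imaging tagged or prelabeled ADAM10 tests internalization, which staining afterward cannot exclude. Measuring CD43 release with and without GI254023X tests activity, though not quantity.

Masking is an inference from inhibitor work and simplified simulations, so he cannot assume that abundance is unchanged. For now, his draft should report reduced “11G2 epitope accessibility” and say that abundance is undetermined.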